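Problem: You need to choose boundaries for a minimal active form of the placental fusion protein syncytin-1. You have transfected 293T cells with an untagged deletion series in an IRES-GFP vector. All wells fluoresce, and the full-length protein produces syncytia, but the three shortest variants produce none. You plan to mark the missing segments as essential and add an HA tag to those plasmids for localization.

Action: Retest the three negatives before setting boundaries or adding HA. A downstream IRES-GFP can hide weak fusion even in green cells, so a helpful segment may appear essential. Tagging can impair activity further. Clone each variant untagged and alone on its transcript, in one backbone, and compare it with its IRES version at matched times, alongside full-length and empty-vector controls. Draw boundaries from the new plasmids. A variant that reproducibly fuses is active. Evidence for this masking is limited, and the comparison will show whether it affects your series.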